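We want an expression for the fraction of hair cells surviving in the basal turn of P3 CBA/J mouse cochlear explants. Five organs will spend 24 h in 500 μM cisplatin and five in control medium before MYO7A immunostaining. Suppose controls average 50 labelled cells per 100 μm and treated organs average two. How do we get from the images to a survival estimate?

The telling detail is a full day at 500 μM, which leaves MYO7A barely detectable in these explants although nearly all hair cells remain. The labelled count equals N × p, where N is the number of cells present and p is the fraction staining detectably. With p near one in controls, 2/50 equals survival multiplied by the treated p, so it cannot isolate survival. Phalloidin and intact nuclei give N directly. Count that way over 100 μm per organ, including MYO7A-negative hair cells, and report survival as mean N(treated) ÷ mean N(control).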